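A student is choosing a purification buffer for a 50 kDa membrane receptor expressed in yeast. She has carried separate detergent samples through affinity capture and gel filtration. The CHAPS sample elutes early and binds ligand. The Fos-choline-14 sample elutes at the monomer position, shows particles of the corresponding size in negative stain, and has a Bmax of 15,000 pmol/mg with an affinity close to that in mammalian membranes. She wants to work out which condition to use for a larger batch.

The choice follows from what produces each measurement. Gel filtration reports the size of the whole particle, including protein, detergent and remaining lipid. A mild detergent may leave several folded receptors together, giving early elution with good binding. A stronger one separates them, but may also destroy their binding sites.

When every detergent fails in one of these ways, combining two can help. Fos-choline-14 then supplies the micelles, and about 0.1% CHAPS protects binding, with Fos-choline-14 kept at least equal by weight so that oligomers do not return. That reasoning requires the monomers obtained in a single detergent to be poorly active, which we can test here.

One milligram of a protein with a mass of M kDa contains 1,000,000/M picomoles. With one site per receptor, this is the highest possible Bmax. Dividing the observed value by that ceiling gives the following relation:

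Apparent active fraction = Bmax (pmol/mg) × M (kDa) / 1,000,000.

Her ceiling is 20,000 pmol/mg, so the fraction is 0.75. The binding belongs to particles whose size has been checked independently, and the affinity is appropriate. Fos-choline-14 alone therefore already gives active monomers. Adding CHAPS would introduce another variable with no defect to correct, and she should scale up in the ordinary way.

1. Extract in Fos-choline-14 using the pilot's buffer, additives and protein concentration.
2. Remove insoluble material by ultracentrifugation.
3. Run affinity capture and gel filtration at the pilot's detergent concentration, staying above the critical micelle concentration.
4. Pool the monomer fractions and confirm their purity and size.
5. Repeat saturation binding and the calculation above to establish that the larger batch matches the small one.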